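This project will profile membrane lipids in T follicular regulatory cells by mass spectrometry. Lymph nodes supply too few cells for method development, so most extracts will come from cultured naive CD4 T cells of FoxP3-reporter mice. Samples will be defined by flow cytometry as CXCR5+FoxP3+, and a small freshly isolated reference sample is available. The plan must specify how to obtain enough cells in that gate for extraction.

The usual route induces Tregs and then drives CXCR5 with IL-6, IL-21 and anti-IL-2, but these additions erode culture-induced FoxP3 and would deplete our gate. We will instead activate naive cells once, adding only TGF-β, anti-IFN-γ and anti-IL-4 at seeding. TGF-β induces both markers, and endogenous IL-2 sustains FoxP3 without shutting off CXCR5, so IL-2 will be neither supplied nor neutralised. We will sort on day 3.5, provisionally budgeting for about 40% double-positives. Whether their lipids match natural cells is unknown and will be checked against the fresh reference.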